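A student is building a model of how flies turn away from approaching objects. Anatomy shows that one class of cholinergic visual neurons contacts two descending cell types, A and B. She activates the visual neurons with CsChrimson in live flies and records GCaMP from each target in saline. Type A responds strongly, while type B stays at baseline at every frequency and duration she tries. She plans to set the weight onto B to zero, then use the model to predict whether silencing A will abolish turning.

**Question 1. Do the recordings justify the zero on which her prediction depends?**

They do not. Inhibition in the living brain can hold a connected cell at baseline across many stimulation patterns. The response in A confirms that the visual neurons were activated, but B may be under inhibition that A escapes. Deleting B's input would make A look indispensable simply because the model has no other route.

**Question 2. What should she measure before fitting the model?**

She should retest B with inhibition blocked. Imaging its dendrites at the contact site, she first records in carbogenated saline, giving four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart. She then bathes the brain for 15 minutes in 150 µM picrotoxin and 50 µM CGP54626 and repeats the stimulus with the drugs present. Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors. She also tries the mixture with 300 µM picrotoxin, since these doses rest on limited evidence and the higher one may reveal more.

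Disinhibition makes even unconnected cells spontaneously active, so flies lacking retinal or the driver must receive the same drugs. Only stimulus-locked signals count.

She calculates ΔF/F = (F − F0)/F0, with F0 averaged from 10 s to 0.2 s before onset, and integrates from onset through 1 s after offset relative to the last prestimulus second. She compares per-fly means, from roughly 10-20 flies per group, using Holm-corrected Mann-Whitney tests. Axons are analyzed apart from dendrites, and sexes and mating states are never pooled.

**Question 3. How should the outcome change the prediction?**

If B responds only under the drugs and controls do not, she should retain a pathway that was suppressed during recording, and report both conditions. That response gives neither a natural synaptic weight nor proof of a direct synapse. If B remains silent, its weight is still unknown, so she should run the model with and without that input.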